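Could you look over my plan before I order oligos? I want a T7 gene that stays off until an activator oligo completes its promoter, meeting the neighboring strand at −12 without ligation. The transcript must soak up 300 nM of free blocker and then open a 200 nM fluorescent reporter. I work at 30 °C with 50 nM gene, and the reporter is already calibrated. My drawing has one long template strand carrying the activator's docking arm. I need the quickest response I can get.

Swap the roles of the two strands before ordering. Your drawing leaves the nick in the non-template strand, which at −12 makes RNA-driven responses take roughly twice as long. It is natural to preserve the strand the polymerase reads, but a template nick at this position performs close to an intact promoter.

1. Order a single non-template oligo containing the upstream docking arm, the entire promoter and the transcribed region.
2. Order a template oligo that covers the transcribed region and the promoter through −12, with its 3′ end there.
3. Redesign the activator to provide the remaining template-strand promoter bases and bind the arm stably at 30 °C. Anneal the two gene strands, then switch them on with at least 50 nM activator for your 50 nM gene.
4. Run your original layout beside the new one, with an intact promoter and activator-free controls. Keep the transcript and enzyme batch identical.
5. Titrate the gene up to about 100 nM, raising activator to match, and the polymerase over 1–4 U/µL. Record onset delay and half-response time. An overnight reading can miss the difference because both layouts may have opened all the reporter.
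6. Estimate the half-response time as lag + (free blocker + half the reporter)/RNA production rate. You need 300 + 100 = 400 nM RNA, so halving the rate doubles the time spent making it. This assumes steady transcription and fast one-to-one binding.

Trust the ranking more than the exact factor, since the evidence is indirect and covers few constructs. Your intact control will show whether the template nick carries a small cost of its own. Measure again if you change the temperature, junction position, promoter sequence or polymerase. If the original layout runs slowly, that alone is no reason to suspect your annealing, and it could be useful when you want a delayed gene.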